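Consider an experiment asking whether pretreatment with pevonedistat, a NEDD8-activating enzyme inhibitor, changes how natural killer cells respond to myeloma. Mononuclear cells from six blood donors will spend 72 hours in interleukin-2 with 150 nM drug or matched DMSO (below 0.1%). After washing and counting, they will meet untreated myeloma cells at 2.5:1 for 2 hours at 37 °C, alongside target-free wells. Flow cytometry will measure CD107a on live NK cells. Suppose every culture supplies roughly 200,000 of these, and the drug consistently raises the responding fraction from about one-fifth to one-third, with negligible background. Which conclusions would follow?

Following the NK cells from culture to cytometer, I first wonder whether the drug removes poor responders, since dead cells disappear in the washes and live gate. To turn one-fifth into one-third by selection alone, it would have to eliminate about 40% of the NK cells, all of them non-responders, and more if any responders died. Recovering roughly 200,000 live NK cells from every culture argues against that. Counting before plating could conceal general losses, so I would report harvest viability, but such losses would not enrich responders. Similar NK numbers also make a substantially altered NK-to-target ratio unlikely.

Next I consider whether the CD107a could come from something other than target recognition. Stressed cells might expose it spontaneously, but the negligible target-free background rules that out. Drug carried over to the myeloma cells should be slight after washing, with only two hours to act.

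I would conclude that pevonedistat pretreatment increases the fraction of NK cells degranulating against these myeloma cells, by about 13 percentage points or 1.7-fold. Since whole mononuclear cultures were treated, the effect could be direct or relayed through other cells, and increased killing would need its own assay.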